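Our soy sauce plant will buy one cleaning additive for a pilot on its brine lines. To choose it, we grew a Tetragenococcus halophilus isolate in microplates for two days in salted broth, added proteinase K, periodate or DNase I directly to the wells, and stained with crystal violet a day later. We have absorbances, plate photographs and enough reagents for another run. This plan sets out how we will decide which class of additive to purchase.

Crystal violet absorbance reflects both how much material stays attached and how much dye that material binds. Protease and periodate can therefore darken an established biofilm, possibly by loosening cells without releasing them. Ranking additives by apparent percent removal could misdirect the purchase.

1. We will keep DNase as a serious candidate. Extracellular DNA may support even a two-day-old lactic acid bacterial film, and the enzyme can act in salty spent broth. Evidence for this pattern is narrow, so our isolate must decide.
2. Each reagent will have a complete buffer control and cell-free blanks, with a rerun if these are missing.
3. We will calculate R = (treated − its blank)/(control − its blank) and test in both directions, retaining values above one.
4. We will inspect photographs for spreading and count attached cells on replicate plates. Darker wells without more cells suggest altered dye uptake.
5. Ratios near one will prompt an activity check in spent broth.

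The pilot will use the class that lowers both staining and attached counts. Counts must fall below their pretreatment level for us to call the effect cleaning.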